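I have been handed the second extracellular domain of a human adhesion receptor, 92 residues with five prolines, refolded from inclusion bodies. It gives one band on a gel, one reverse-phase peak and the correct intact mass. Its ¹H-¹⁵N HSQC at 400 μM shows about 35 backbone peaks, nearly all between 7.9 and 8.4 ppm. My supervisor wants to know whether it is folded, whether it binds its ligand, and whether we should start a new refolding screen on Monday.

Before calling this unfolded, I should account for what is missing. Residues minus prolines minus one gives 86 expected peaks, and I have 35. Overlap could explain some of that, but so could a folded domain that aggregates. Rigid residues broaden roughly in proportion to particle mass, so the core would vanish, leaving flexible segments and any unfolded minority. Our purity checks break up noncovalent aggregates and cannot reassure me.

The refolding screen can wait until I have tried dilution and detergent. I will bring an aliquot to about 20 μM and record it again. Signal-to-noise follows concentration times the square root of the scan count, so fully compensating would take 400 times the scans. I will book long runs and inspect low contours.

Next I will add CHAPS to the dilute sample at 2, 5 and 10 mM, keeping pH and temperature fixed. These are starting points with little evidence behind them, so I will count dispersed and total peaks each time and choose the mildest condition that approaches 86.

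If many dispersed peaks emerge, the domain is probably folded and I keep the batch, although its disulfide pairing remains unproven. Intense central peaks might mean some aggregate persists, which light scattering could check. If a nearly complete set of sharp peaks stays clustered throughout, I will turn to scrambled disulfides, missing cofactors and construct boundaries.

Binding needs its own sample, because CHAPS might interfere. I will add a slight excess of unlabeled domain to ¹⁵N-labeled ligand without detergent and measure intensities as well as shifts, since ligand attached to an aggregate may simply disappear. A nonbinding domain will be my control. Aggregates can also be nonspecifically sticky, so I will compare the affinities of receptor constructs with and without this domain.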